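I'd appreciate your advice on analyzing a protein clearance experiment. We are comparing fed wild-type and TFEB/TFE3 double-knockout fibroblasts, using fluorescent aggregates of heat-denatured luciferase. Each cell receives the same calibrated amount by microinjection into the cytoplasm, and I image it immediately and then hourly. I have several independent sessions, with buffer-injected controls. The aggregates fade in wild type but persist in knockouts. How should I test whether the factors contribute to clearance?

Your equal-dose design is suitable. I would worry if the cells had to collect the aggregates from the medium, because these knockouts can take up less, and you might need different exposures to get equal amounts inside. That deficit is not seen consistently across laboratories, so check for it if you ever switch to feeding the cargo. Your needle puts a known amount into every cell and bypasses endocytosis, so proceed with the usual analysis.

Subtract background using the buffer-injected cells, and divide each cell's aggregate signal by its first reading. Apply the same rules to both genotypes when excluding cells damaged by injection, and account for photobleaching under your imaging settings.

If the decay is roughly exponential, fit log signal = genotype + time + genotype × time, allowing for repeated readings of cells within sessions. The interaction estimates the difference in clearance rate, which you should report with a confidence interval.

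Slower loss in knockouts supports a contribution to clearing aggregates already inside the cell. Re-expressing the factors would then help exclude a clonal artifact.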